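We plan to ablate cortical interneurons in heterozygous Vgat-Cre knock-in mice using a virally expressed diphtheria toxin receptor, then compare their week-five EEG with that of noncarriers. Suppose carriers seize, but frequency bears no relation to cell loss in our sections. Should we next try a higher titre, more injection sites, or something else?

Both suggestions presume that the modified stock contributes nothing itself. Yet old engineering can produce the very outcome expected from a new manipulation. Borrelia carrying a kanamycin resistance cassette can survive gentamicin without acquiring the intended marker, possibly through enzyme cross-activity. Your carriers might similarly seize without losing cells, making ablation look falsely effective.

Heterozygotes of the related Vgat-FlpO line can seize after injection and implantation alone, at rates like those weeks after ablation, possibly from weakened inhibition. For your line that's a suspicion, although Vgat-Cre mice can kindle unusually readily.

Noncarriers can't settle it, so next randomize identically operated carriers to ablation or control treatment. After two weeks' recovery, record a baseline week, then continuously through treatment and at least five weeks beyond. Attribute to ablation only the increase beyond that in control carriers.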